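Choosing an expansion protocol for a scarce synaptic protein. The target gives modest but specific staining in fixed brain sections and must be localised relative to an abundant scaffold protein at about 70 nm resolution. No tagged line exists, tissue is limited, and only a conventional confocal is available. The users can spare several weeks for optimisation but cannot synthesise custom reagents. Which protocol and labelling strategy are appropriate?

I would use a roughly fourfold protocol with heat and SDS denaturation, followed by immunostaining after expansion, in the style of MAP. This retains protein, avoids fluorophore loss during gelation and digestion, and often exposes crowded synaptic epitopes. Fourfold expansion brings a good confocal to about 60 to 70 nm laterally, using only commercial reagents.

1. Start with 50 to 100 µm sections of lightly fixed brain, and optimise on small pieces of spare tissue.
2. Follow one published tissue recipe for acrylamide and formaldehyde anchoring and gelation. Denature in 200 mM SDS, 200 mM NaCl and 50 mM Tris at pH 9, comparing about an hour at 95 °C with several hours at 70 °C. Wash out the SDS thoroughly.
3. Stain in PBS with 0.1% Triton, using primaries at around 1:100 to 1:200 for two days and secondaries overnight. Screen two or three target antibodies, including ones that work on Western blots.
4. Give the target your best channel, such as Alexa 568 or CF568, and put the scaffold in Alexa 488. Use highly cross-adsorbed secondaries.
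5. Expand in water, immobilise the gel and image with a water objective of about 1.2 NA, at 1 Airy unit with 80 to 100 nm pixels. Measure each gel's expansion and correct chromatic shift with beads.

The main risk is that the epitope won't survive denaturation, so test that first, alongside standard proExM on a prestained piece. If only prestaining works, use AcX and proteinase K with a biotinylated secondary, then add fluorescent streptavidin after digestion. Repeating the primary and secondary after digestion may also add signal, since some epitopes or antibody fragments can remain. This may not work for your target, so check it against once-stained and no-primary pieces. If the target survives but is dim, add a tertiary antibody layer. Avoid tyramide, which spreads the label. Move to TREx or Magnify only if you need finer resolution, since greater expansion dilutes scarce signal further.

Measure target to scaffold distances across many side-on synapses, because axial resolution is much poorer. Confirm specificity after denaturation with knockout tissue or a second antibody against a different epitope.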